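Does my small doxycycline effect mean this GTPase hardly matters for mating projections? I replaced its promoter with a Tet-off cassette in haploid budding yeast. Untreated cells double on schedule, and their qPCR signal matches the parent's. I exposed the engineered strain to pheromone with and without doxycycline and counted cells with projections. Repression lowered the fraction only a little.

You can't tell yet. Swapping the promoter may itself have impaired projection formation, which neither qPCR nor doubling time tests. Put a native-promoter copy back into your strain, then count projections in that add-back, the parent and the Tet-off strain, with and without doxycycline. Using W for the parent, U for untreated and R for repressed cells, examine U/W first. A low value that the add-back corrects implicates the gene, however little doxycycline adds. The total effect is R/W = (U/W) × (R/U), adjusted for any drug effect on the parent. You have measured only the last factor.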